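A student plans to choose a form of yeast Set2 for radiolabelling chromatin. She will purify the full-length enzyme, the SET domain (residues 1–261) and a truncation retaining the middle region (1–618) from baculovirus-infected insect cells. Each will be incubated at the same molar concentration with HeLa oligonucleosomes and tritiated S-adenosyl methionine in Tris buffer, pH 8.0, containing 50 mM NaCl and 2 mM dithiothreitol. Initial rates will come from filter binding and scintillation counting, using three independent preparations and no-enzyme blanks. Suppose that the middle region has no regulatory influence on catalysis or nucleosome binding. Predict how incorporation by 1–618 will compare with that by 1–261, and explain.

Set2 transfers a methyl group from S-adenosyl methionine to lysine 36 of histone H3. With a tritiated donor, the labelled histones stay on the filter while unused donor washes away. After the no-enzyme blank is subtracted, the initial rise in counts measures how quickly the enzyme engages nucleosomes and methylates them.

Both truncations contain the same catalytic region, residues 1–261. Because they are compared at equal molar concentration, each reaction receives the same number of catalytic domains, even though 1–618 contributes more protein by mass. If residues 262–618 affect neither catalysis nor nucleosome binding, those domains should work at the same rate.

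Could the catalytic domain misfold in 1–618, lowering its activity and mimicking auto-inhibition? That would require a substantial share of this particular construct to be damaged while the shorter one stayed intact. Here the cut lies hundreds of residues from the catalytic domain, which keeps its natural neighbouring sequence, and both proteins are made in the same eukaryotic host, which is well suited to folding them. Occasional damage during purification would appear as scatter among the three independent preparations. Nothing here gives a reason to expect a selective loss of activity.

Incorporation by 1–618 should therefore be about the same as by 1–261, with both well above the blanks and a ratio of initial rates close to one, within the variation between preparations. Either truncation would serve for radiolabelling chromatin.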